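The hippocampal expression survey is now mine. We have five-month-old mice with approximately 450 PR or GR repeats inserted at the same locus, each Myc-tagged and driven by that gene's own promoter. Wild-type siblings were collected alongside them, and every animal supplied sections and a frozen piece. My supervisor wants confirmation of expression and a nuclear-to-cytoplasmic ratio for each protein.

I should not promise a polyPR ratio yet. Short, overexpressed polyPR is nuclear, but the long knock-in protein may give sections resembling wild type even when Myc reveals polyGR nicely. Adding anti-PR would not settle absence, since it also depends on enough exposed epitope after fixation.

The frozen pieces come first. I will place one qPCR primer across an upstream exon junction and the other in Myc, then calculate 2^(−ΔΔCt) relative to a housekeeping gene and the GR line. Equal RNA does not guarantee equal protein, so the decisive test is on lysate. I will homogenize in RIPA plus 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Supernatants go into a sandwich immunoassay for each repeat, with siblings defining background and the other line testing specificity.

Then I will pilot both antibodies and calculate ratios only for signal above background. If PR is measurable only in lysate, my figure will pair the blank images with both assays and say "expressed, localization unknown."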